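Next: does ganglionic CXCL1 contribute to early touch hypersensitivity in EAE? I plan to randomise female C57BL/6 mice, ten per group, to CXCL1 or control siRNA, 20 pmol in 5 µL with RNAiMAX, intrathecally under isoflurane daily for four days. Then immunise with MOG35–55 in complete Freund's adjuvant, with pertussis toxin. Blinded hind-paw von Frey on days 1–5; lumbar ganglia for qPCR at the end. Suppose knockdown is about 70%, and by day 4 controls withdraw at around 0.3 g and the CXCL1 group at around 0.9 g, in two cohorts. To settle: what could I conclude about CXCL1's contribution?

My first thought is that the siRNA could simply make mice less sensitive to touch, whether immunised or not. To explain 0.9 g against 0.3 g, it would have to roughly triple normal thresholds. CXCL1 is mainly an inducible chemokine with low resting expression, both groups get the same lipid, punctures and anaesthetic, and 0.9 g is about normal for this strain. Prevented sensitisation is much likelier than numbness, and a reading after the last injection but before immunisation would confirm that cheaply.

Next I consider the delivery. RNAiMAX was developed for cultured cells, where the complexes have direct access and the dish defines which cells are exposed. Ganglia are less accessible, but 70% knockdown at the end shows that access and duration were adequate. What cerebrospinal fluid lacks is confinement, so the spinal cord and meninges are exposed too. Spinal CXCL1 can promote hypersensitivity, and ganglion qPCR cannot exclude a share for it. That limits how firmly I can name the site, while leaving CXCL1's involvement intact.

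I also wonder what drives hypersensitivity so early. Days 1–5 precede appreciable demyelination and paralysis, so weakness should not distort withdrawal. However, Freund's adjuvant can itself sensitise mice, potentially enough to account for much of the early fall. That leaves the siRNA comparison valid, but calling the effect MOG-specific would need a group given adjuvant and pertussis toxin without peptide.

I would conclude that CXCL1 contributes substantially to early touch hypersensitivity after EAE immunisation, since partial knockdown keeps thresholds near normal in two cohorts. The ganglia are a plausible source, with demonstrated knockdown, though not a proven exclusive one. I would record the baseline, collect lumbar cord alongside the ganglia, and make no claim about later disease.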